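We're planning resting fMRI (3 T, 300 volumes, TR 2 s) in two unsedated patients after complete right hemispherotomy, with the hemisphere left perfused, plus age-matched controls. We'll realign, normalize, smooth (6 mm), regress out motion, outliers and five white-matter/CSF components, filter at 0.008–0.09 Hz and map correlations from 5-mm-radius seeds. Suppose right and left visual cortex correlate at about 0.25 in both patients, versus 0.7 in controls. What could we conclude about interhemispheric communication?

A complete hemispherotomy cuts the hemisphere's callosal and thalamic connections but leaves it on the same circulation. BOLD measures blood oxygenation, so slow changes in arterial carbon dioxide and blood pressure reach both visual cortices without any axonal traffic. A correlation of 0.25 requires a shared signal accounting for about a quarter of each region's variance, which is plausible in richly vascular occipital cortex beside large venous sinuses.

The question is whether processing removes that signal. Realignment and motion and outlier regression address head movement, leaving most blood-borne variation. The 0.008–0.09 Hz filter retains the very band occupied by systemic oscillations, and sampling every 2 s can alias cardiac and respiratory signals into it. Five white-matter/CSF components help, but those compartments differ from cortex in vascular timing and response, especially with degenerated white matter and surgical cavities. A residual large enough to explain the result is credible.

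The spatial steps can add correlation of their own. Normalization may misplace seeds in a brain with a shifted midline, and 6 mm smoothing combined with 5 mm seed radii can mix the facing visual cortices or include the same sinus in both. This could matter greatly for seeds within roughly a centimetre of the midline, but little for lateral ones.

The 0.25 therefore would not demonstrate residual interhemispheric communication. Its likeliest source is shared vascular fluctuation, possibly with spatial mixing. The fall from 0.7 is consistent with lost neural coupling, but zero is not the expected baseline for disconnected, perfused tissue. The useful checks are to repeat the analysis unsmoothed in native space, record and model end-tidal carbon dioxide, breathing and pulse with regional delays, and compare homologous with unrelated cross-hemisphere regions. Diffuse correlation that follows vascular delays would support the circulatory reading, while a persistent, specifically visual correlation would justify rechecking the completeness of disconnection.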